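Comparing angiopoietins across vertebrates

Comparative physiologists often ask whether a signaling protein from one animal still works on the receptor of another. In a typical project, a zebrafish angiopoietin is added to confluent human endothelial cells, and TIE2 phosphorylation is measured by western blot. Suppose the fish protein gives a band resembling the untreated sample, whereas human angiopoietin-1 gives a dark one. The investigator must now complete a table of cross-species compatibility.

An entry of "species-restricted" requires evidence from intact cells. A foreign ligand that engages TIE2 weakly may activate it only at intercellular junctions. Because most of the receptor remains unphosphorylated, an extract of the entire culture can look unstimulated.

To resolve the question, monolayers on glass receive graded ligand doses for one hour, with vehicle, angiopoietin-1 and angiopoietin-2 as references. They are fixed, stained for total and Tyr992-phosphorylated TIE2, and photographed at constant settings below saturation. An observer who cannot see the phospho channel outlines several hundred randomly chosen junctions per treatment. Each outline yields one value:

Junctional ratio = (phospho-TIE2 − background) / (total TIE2 − background).

The outline removes the dilution, while the denominator distinguishes activation from mere gathering of receptor. A ratio reliably above vehicle in three or more independent experiments establishes cross-species activity, even with an unchanged blot.

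Support for this approach comes from a few ligands in TIE2-overexpressing umbilical vein cells. A new pairing should therefore be checked with TIE2 knockdown and, ideally, a functional assay.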